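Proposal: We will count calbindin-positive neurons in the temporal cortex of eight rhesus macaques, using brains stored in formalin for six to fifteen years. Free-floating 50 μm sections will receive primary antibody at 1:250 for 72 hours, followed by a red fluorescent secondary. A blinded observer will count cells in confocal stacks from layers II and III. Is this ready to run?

Review: The count relies on a reagent applied from outside finding every target within a dense specimen. Wherever entry is restricted, whatever lies beyond reach gets recorded as missing. Cultured T cells, for example, can seem to lose the receptor TIM-3 while accumulating it, because antibodies applied to intact cells miss the internal supply.

Your obstacle would be tissue cross-linked for years. In similarly stored human brain, some antibodies label only faintly or superficially after 72 hours, possibly through slow diffusion or depletion. I can only suspect the same in macaque, but it would lower your counts.

In human sections, further rounds of fresh primary often rescue labeling without retrieval or clearing, so please add a pilot that includes your longest-stored brain. Expose sections to ultraviolet light for 18–24 hours to reduce autofluorescence. Then give adjacent sections one, two or three 72-hour rounds at 4 °C, keeping your dilution and including no-primary controls. Image at identical settings and plot background-subtracted signal against depth. Incomplete penetration should appear as a central dip. Adopt the fewest rounds that label recognizable neurons evenly throughout.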